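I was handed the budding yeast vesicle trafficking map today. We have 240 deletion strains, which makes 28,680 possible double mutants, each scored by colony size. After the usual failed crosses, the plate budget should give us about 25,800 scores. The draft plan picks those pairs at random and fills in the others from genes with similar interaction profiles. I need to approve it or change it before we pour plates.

Will the gaps stop me from recognizing similar genes? That becomes a concern when half or more of the pairs go unmeasured, because shared partners shrink with the square of coverage. In that case I would cross a random reference panel against every gene. But we are measuring 90%, so two genes will share about 240 × 0.9², or 194, partners. That is plenty, and I am approving the random selection. Labs have had mixed results with these designs, so I will withhold some scores from all calculations and check how well we predict them.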